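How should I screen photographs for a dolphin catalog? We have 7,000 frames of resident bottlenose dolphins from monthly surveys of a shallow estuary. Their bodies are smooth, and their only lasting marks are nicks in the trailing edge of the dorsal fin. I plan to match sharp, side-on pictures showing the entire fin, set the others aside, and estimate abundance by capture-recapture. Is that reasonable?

Yes, go ahead. A side-on requirement loses useful evidence when animals are identified by depressed body scars, such as healed cookiecutter bites, which can be easier to see from an oblique direction. Your dolphins' only lasting marks are in the fin outline. An angled view foreshortens that outline and can hide small nicks, so conventional screening suits your animals.

1. Sort the frames by surfacing and then by individual. Choose the best fin image from each available side. Include clear pictures of unmarked dolphins, because you will need to estimate what share of the population is marked.

2. Give focus 1 if excellent, 4 if moderate or 9 if poor. Give contrast 1 if ideal, 3 if reasonable or 9 if poor.

3. Give angle 1 if perpendicular, 2 if slightly off or 9 if oblique. Give fin visibility 1 if complete or 8 if obstructed.

4. Add the four numbers. Totals of 4–6 are excellent, 7–9 good, 10–11 fair, and 12 or more poor. Set the poor images aside. Any oblique frame lands in that class, which is appropriate here. An otherwise perfect picture of an obstructed fin totals 11, so apply your whole-fin requirement as well.

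5. Enter the view, mark type, and position and number of nicks in a searchable table. Accept a match only when two examiners agree and it includes at least one conspicuous feature. Check identities against genotypes if you have any.

6. For capture-recapture, draw a separate subset with one fixed quality threshold, such as good or better. Apply it regardless of how distinctive the dolphin is. Admitting a blurred picture because the fin is unmistakable would make heavily marked animals more likely to be recorded than the rest, which biases the estimate.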